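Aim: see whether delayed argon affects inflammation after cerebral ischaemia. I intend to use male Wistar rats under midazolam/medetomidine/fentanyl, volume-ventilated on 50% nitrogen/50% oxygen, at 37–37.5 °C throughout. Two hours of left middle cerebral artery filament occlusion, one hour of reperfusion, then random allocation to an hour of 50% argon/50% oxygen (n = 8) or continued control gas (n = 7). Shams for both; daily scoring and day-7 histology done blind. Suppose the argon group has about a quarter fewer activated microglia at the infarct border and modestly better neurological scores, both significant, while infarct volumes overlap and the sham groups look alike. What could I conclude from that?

Two hours of filament occlusion produces a core that is largely beyond rescue by the time argon starts, three hours after onset. Around it lies surviving tissue where microglial activation develops over days. A delayed treatment can therefore alter the border and neurological function without measurably shrinking the infarct.

Medetomidine and 50% oxygen can themselves influence ischaemic injury, but to explain this difference they would have to differ between groups. Both receive the same anaesthetic and oxygen fraction, with temperature controlled, allocation randomised after the insult and assessment blinded. The similar shams also give no sign of an argon effect in uninjured brain.

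The conclusion would be that argon, started one hour into reperfusion, reduced activated microglia at the infarct border by about a quarter at day 7 and modestly improved neurological outcome in male rats, with no detected change in infarct volume. With eight and seven animals, the effect sizes are approximate and a moderate volume difference could be missed. Whether the microglial change caused the better recovery is a separate question.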